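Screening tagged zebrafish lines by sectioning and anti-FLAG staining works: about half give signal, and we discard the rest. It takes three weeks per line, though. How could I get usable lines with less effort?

Move the screen earlier and skip the sectioning. I'd outcross each founder and run whole-mount anti-FLAG staining on about 20 to 30 embryos at a stage when the gene is expressed. This takes three or four days, and you can process a dozen lines together. Fix for 2 hours in 4% paraformaldehyde, permeabilise, and start with the antibody at 1:500 overnight. Include wild types and a known good line, and use more embryos if germline transmission is low. For deep tissues or adult expression, a western on pooled larvae or dissected tissue is easier.

It's also worth finding out why half fail. If these are random transgene insertions, position effects make that rate unsurprising. Add a fluorescent reporter linked through a 2A peptide to future constructs so you can select expressing embryos alive, or use a validated landing site. A separate heart or lens marker only confirms integration.

If they're targeted knock-ins, sequence both junctions and the tag in F1 fish before staining, since imprecise repair is common. Correct alleles that stay blank may simply express weakly, in which case 3xFLAG or tyramide amplification could rescue lines you now discard.

Try the quick screen on a few lines you've already scored, then reserve sectioning for the one or two you keep per construct.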